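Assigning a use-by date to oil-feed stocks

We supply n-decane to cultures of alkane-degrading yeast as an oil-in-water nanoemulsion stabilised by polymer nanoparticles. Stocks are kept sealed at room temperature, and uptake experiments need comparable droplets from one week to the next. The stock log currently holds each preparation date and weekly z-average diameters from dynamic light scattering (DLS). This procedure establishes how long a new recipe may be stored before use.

Base the date on the full size distribution, particularly its width. Decane diffuses through water from small droplets into large ones, and a stock undergoing this Ostwald ripening may give almost the same z-average for weeks.

1. Set aside replicate stocks and a matching squalane emulsion. Squalane is far less soluble, so change confined to the decane stocks points to ripening.

2. Measure each by analytical centrifugation when fresh and every week. Begin with 1% v/v droplets in 2 mm cells, raising the speed in steps from 500 to 4000 rpm. Separating droplets before detection resolves populations that DLS blends together.

3. Calculate d = √[18ηv/(Δρa)] from the aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. Use 0.73 g/cm³ for decane. Omitting the denser shell biases absolute diameters but still allows comparison over time.

4. Superimpose the volume-weighted cumulative distributions. Log the mean, the distribution's standard deviation and any coarse tail or extra population. This is the deciding step, because spreading may be clearer than any shift in the mean.

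5. Review DLS polydispersity and inspect a drop by optical microscopy. Rising polydispersity or newly visible large droplets supports a finding of coarsening.

6. Set the date at the last measurement before changes exceed replicate scatter, and no later than the last week tested. Reassess after raising the storage temperature or nanoparticle loading, since either can speed coarsening.

7. If the centrifuge is unavailable, treat a clear polydispersity increase as broadening. With only z-averages, enter "extent of coarsening undetermined", because they cannot justify a date.

This precaution rests on a few related copolymer-stabilised systems. Some steady z-averages may reflect stable stocks, and there is no correction factor, so check each recipe directly.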